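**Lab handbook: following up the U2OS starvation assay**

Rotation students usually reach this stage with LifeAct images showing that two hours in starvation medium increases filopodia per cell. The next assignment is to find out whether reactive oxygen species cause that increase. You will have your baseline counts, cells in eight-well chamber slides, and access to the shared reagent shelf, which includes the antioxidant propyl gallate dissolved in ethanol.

The detail to notice is that propyl gallate can mimic superoxide dismutase, whose product is H₂O₂. Extracellular H₂O₂ appears to drive this response, which probably explains why the compound raises starved counts. Expecting it to inhibit will mislead you.

1. Starve with and without 60 µg/mL catalase. This matters most, because the enzyme removes H₂O₂ outside cells. Include heat-inactivated catalase to check that activity is required.
2. Treat fed wells with and without 0.2 mM H₂O₂ for two hours, to learn whether peroxide alone induces filopodia.
3. Add 20 µM propyl gallate to fed, starved, and starved-plus-catalase wells, matching ethanol. An increase that catalase cancels implicates peroxide.
4. Score length apart from number, because they can change independently.
5. Compute (starved − starved with catalase) / (starved − fed) from each experiment's means, so that inhibition refers only to induced filopodia.
6. Require both catalase suppression and peroxide induction before claiming mediation. A negative catalase result leaves internal oxidants open.

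These doses rest on limited evidence, so check the effect sizes in your own cultures.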